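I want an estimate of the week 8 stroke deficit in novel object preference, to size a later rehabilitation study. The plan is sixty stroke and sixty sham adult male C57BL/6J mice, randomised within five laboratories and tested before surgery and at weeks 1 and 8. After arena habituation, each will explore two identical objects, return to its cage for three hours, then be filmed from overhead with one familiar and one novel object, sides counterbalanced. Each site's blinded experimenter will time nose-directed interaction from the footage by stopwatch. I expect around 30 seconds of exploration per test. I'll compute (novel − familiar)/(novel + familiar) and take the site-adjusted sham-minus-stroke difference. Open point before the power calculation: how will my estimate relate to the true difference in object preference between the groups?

The site-adjusted difference should estimate the true week 8 deficit without appreciable bias, given randomisation within laboratories, counterbalanced sides and blinded scoring.

Stopwatch timing could undo that if errors favoured one object differently in the two groups, or were large enough to swamp the variation between mice. Blinding makes the first unlikely. Reaction delays largely cancel between starting and stopping, proportional overtiming cancels in the ratio, and each scorer handles both groups. As for noise, an error of roughly one second per object in 30 seconds shifts the index by about 0.05. Against a plausible between-mouse SD of 0.25, that raises the total to only about 0.255.

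With that SD and sixty mice per group, the standard error of the difference is roughly 0.046, giving a 95% interval of about ±0.09. The power calculation can use the observed difference, its interval and the observed SD, which already includes scoring noise. The straightforward reading holds, and the estimate should match the true difference within ordinary sampling error.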